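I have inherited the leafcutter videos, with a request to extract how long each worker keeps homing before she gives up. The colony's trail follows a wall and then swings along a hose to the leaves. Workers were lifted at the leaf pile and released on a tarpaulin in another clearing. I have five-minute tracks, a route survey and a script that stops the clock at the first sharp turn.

The wall and hose make two legs, so a worker still heading home has a reason to turn. Her internal record of distance and direction might prompt that turn on bare tarpaulin. If it does, the script drops a whole stretch of homing.

I need headings before times. I will break tracks at turns above 60° that persist for 20 cm or more, taking each piece's bearing from where it begins. For each successive piece I will run a Rayleigh test, multiplying the number of workers by the squared mean resultant length.

If second pieces cluster, I will check their 95% interval against the wall's inbound bearing, with the transposed corner, transposed nest and release point as alternatives. A match to the wall keeps the clock running until headings disperse. I won't demand a full hose length first, since a switch might come around halfway.

I only know of evidence for this in one seed harvester. If plenty of leafcutter tracks scatter straight after the first turn, the script can stay.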